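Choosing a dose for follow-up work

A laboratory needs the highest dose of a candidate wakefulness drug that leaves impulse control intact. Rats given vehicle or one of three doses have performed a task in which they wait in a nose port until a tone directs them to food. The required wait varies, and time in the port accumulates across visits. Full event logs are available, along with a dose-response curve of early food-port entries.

Count the occasions when a rat withdrew before the tone and promptly returned without visiting the food port. These incomplete responses are several times commoner than early entries, so a dose that looks harmless on the existing curve may still impair waiting. For each rat and dose, divide incomplete and completed responses separately by trial number, keeping short and long waits apart. Compare both with vehicle before selecting a dose, watching long waits especially. Because hyperactivity could also increase withdrawals, measure activity independently before attributing a rise to impulsivity.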